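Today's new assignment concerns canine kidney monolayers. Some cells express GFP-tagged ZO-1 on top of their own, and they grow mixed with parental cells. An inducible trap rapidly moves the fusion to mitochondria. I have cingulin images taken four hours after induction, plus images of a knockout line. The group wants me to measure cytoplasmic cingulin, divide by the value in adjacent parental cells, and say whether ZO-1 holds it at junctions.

Images like mine record whatever remains after extraction and hours of recovery. Abruptly trapping a tagged scaffold can dislodge partners despite untagged protein, disturb neighboring cells, and fade within an hour. A knockout may show none of it. My ratio could therefore hide a real response. I will request coverslips fixed straight after trapping and hourly thereafter, trace cytoplasmic cingulin outward through successive parental cells, and normalize where it reaches uninduced levels. The precedent is fly Dishevelled, so this series must establish whether ZO-1 behaves similarly.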